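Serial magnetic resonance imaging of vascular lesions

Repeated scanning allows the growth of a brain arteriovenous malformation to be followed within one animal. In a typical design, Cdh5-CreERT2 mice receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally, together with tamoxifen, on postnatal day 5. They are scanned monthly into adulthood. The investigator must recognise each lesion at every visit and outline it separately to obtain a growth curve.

Let the desired lesion count set the dose: multiply it by about 1.6×10⁷ genome copies (GC). Two lesions call for roughly 3×10⁷ GC per pup, which permits survival to adulthood. Scaling down from gene-delivery practice overshoots, because lesions need only rare initiating events. An apparently modest 1×10⁹ GC seeds nearly sixty, crowding the images and shortening life. The conversion is thinly supported and specific to this vector, strain and age, so check counts and survival with each lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC before booking scans.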